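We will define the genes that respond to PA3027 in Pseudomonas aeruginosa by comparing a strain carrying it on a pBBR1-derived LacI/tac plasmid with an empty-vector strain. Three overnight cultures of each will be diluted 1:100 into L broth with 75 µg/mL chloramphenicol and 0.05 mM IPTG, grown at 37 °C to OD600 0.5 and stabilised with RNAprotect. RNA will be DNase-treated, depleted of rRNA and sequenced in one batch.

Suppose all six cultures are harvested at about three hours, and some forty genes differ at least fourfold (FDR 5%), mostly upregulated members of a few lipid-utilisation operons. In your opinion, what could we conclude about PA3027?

I picture a cell leaving the overnight culture for fresh broth. It comes out of stationary phase, meets IPTG, starts accumulating PA3027 and divides roughly three or four times before harvest. At OD600 0.5 it should still be growing actively, and RNAprotect then preserves its transcripts. A control cell goes through the same sequence, with the same chloramphenicol, inducer and plasmid backbone.

Could making the extra regulator burden the cell enough that I am just reading slow growth? That would need a substantial defect, yet both strains reach the same density from the same dilution in about three hours. Even a doubling time a quarter longer would delay harvest by roughly half an hour or more. I would also expect a struggling cell to shift ribosomal and stress genes broadly, whereas these changes are large, mostly upward and concentrated in a few related operons. So I can set that explanation aside.

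I also wonder what the cell does during three hours with extra PA3027. That is ample time for induced enzymes to alter metabolites and engage other regulators, and an abundant regulator may occupy sites it normally wouldn't. Some of the forty genes could respond that way, but they would still be responding to PA3027, which is what the experiment asks.

I would conclude that raising PA3027 levels switches on a focused set of lipid-utilisation operons under these conditions, making it a likely activator of that programme, directly or indirectly. Identifying the direct targets would take binding data, and showing that they need PA3027 at native levels would take a deletion strain.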